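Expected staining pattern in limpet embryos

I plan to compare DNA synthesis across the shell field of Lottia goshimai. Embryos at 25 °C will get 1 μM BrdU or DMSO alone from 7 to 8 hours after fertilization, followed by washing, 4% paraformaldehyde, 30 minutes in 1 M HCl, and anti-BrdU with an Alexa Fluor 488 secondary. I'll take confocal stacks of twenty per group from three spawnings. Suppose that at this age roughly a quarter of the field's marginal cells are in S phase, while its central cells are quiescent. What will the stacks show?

You should see a broken ring of green nuclei around an unlabelled centre, with only background fluorescence in the DMSO embryos.

A one-hour pulse could mislead if it were too brief to label replicating cells or fell after they had stopped cycling. Here, though, about a quarter of the marginal cells are in S phase during exposure, and an hour is ample for uptake and incorporation in such small, rapidly developing embryos. Divisions completed earlier would go unrecorded, but that does not affect a comparison of synthesis at 7 to 8 hours.

The marginal pattern therefore holds, with roughly a quarter of those nuclei labelled, or somewhat more as additional cells enter S phase during the pulse.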